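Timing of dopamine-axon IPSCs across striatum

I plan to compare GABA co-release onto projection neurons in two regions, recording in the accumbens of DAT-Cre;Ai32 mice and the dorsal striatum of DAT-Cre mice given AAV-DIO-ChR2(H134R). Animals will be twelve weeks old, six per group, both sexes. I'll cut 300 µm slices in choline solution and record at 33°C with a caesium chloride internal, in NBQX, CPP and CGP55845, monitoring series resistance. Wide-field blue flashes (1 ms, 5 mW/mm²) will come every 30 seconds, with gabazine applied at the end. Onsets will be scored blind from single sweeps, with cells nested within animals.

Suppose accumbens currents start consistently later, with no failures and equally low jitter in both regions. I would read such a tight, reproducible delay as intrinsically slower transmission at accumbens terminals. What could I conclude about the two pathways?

The interval from flash to current contains several steps. ChR2 must depolarise the axon to threshold, a spike must reach the terminals, GABA must be released, and the current must spread to our pipette. Treating onset as synaptic delay assumes that the first step takes equally long in both groups.

Some alternatives are easy to set aside. The glutamate blockers make a glutamatergic relay unlikely, CGP55845 removes GABA-B effects, and gabazine confirms the receptor. Temperature is matched, and thirty seconds between flashes limits desensitisation. Caesium and series resistance monitoring reduce concern about filtering, while blind scoring protects the onset measurements.

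The opsin is harder to dismiss. Both groups carry H134R, but Ai32 expresses it from a single genomic locus, whereas AAV can deliver many copies and often produces much more protein. With less channel in a thin axon, the same flash charges the membrane more slowly. Because H134R keeps conducting for milliseconds after the light ends, a spike can arise well after our brief pulse. Every accumbens recording comes from Ai32 and every dorsal recording from virus, so region and expression method cannot be separated.

Does low jitter without failures rescue us? It shows that stimulation is reliable, but an axon can reach threshold reliably and still reach it late. Wide-field light also recruits many axons, whose summed response hides individual failures and timing scatter. A tight delay is therefore expected under either explanation.

We could conclude that both pathways produce reliable GABA-A currents and that onset is later in the accumbens preparation, but I am confident that calling this intrinsically slower transmission risks mistaking opsin activation for synaptic biology. I would make two changes: record both regions in the same Ai32 animals, and vary light intensity until latency plateaus in each, since expression can still differ regionally. A delay surviving both would support a real pathway difference, though it could reflect axonal excitability or conduction as well as release.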